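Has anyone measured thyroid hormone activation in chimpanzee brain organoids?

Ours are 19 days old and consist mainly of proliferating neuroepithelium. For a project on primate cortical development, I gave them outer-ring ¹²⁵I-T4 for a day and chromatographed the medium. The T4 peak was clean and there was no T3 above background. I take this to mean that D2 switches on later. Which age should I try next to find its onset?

Stay at day 19 and test a sonicate. Human organoids at this stage can contain active D2 without releasing detectable T3, perhaps because precursors retain it or D3 degrades it. Chimpanzee tissue may behave likewise.

As a pilot, incubate 50–100 µg of sonicate protein with tracer, 1–2 nM T4, 20 mM dithiothreitol and 10 nM unlabeled T3 to compete for D3. After 1–3 hours at 37°C, methanol-extract the complete mixture and chromatograph it. Labeled T3 above a tissue-free blank means the capacity to activate T4 is already there.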